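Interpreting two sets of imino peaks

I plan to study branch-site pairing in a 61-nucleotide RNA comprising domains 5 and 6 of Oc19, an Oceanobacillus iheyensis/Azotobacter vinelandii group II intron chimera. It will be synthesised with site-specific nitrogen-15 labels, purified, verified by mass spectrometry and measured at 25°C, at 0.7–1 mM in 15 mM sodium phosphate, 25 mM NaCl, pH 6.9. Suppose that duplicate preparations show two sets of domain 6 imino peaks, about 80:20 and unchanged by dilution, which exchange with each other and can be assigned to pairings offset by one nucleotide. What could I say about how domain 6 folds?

Imino protons give sharp peaks mainly when base pairing protects them from solvent, and their shifts depend on partners and neighbours. Two sets therefore indicate two pairing environments. Exchange between them shows that the same molecules visit both, excluding a fixed impurity, while the unchanged ratio on dilution argues against a dimer.

Could the chimeric sequence have created the alternative pairing? That would matter for a claim about natural introns, which would need their own sequences examined. Your question concerns domain 6 in Oc19, however, and both folds are real properties of that RNA whatever the origin of its sequence.

You could say that domain 6 in this construct interconverts between two base-pairing registers, offset by one nucleotide, giving the branch site two alternative pairing arrangements. Exchange is slow on the chemical-shift timescale. At 25°C in your buffer, the populations are approximately 80% and 20%, so the major fold is more stable by only about 0.8 kcal/mol, or 3.4 kJ/mol.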